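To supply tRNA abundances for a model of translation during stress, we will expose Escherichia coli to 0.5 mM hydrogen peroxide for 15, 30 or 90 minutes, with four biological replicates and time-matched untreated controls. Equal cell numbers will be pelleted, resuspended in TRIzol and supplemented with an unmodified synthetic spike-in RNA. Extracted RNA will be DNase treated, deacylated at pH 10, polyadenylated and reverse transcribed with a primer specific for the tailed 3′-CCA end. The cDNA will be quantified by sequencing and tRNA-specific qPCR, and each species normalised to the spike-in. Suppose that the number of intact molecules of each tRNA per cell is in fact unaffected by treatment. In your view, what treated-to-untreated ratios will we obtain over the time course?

The spike-in is unmodified and is added after treatment, so it corrects for recovery and general enzyme efficiency but cannot correct for peroxide making a tRNA harder to copy. Ordinary modifications that impede reverse transcriptase cancel when each species is compared with itself in the control. Only new obstacles matter, and the sulfur-containing nucleosides and guanine are the plausible sites.

To halve a signal, however, about half the molecules would need a new blocking lesion, which is roughly one lesion per hundred nucleotides if damage is scattered. That is far beyond what I would expect from 0.5 mM peroxide in living E. coli. Catalases and AhpCF hold the internal concentration below the external one and progressively clear the dose. Direct oxidation of thiolated bases is slow at these concentrations, and iron-mediated damage should affect only a small fraction of molecules as short as tRNA. Many of the products, including 8-oxoguanine and uridine formed by loss of sulfur, can also still be copied. Any resulting loss is likely to be a few percent, within replicate scatter.

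You should therefore obtain treated-to-untreated ratios close to 1 for the tRNA species at 15, 30 and 90 minutes, by both sequencing and qPCR, with no systematic dip and recovery. Deacylation removes differences in charging before tailing, and the time-matched controls account for culture age. The model can take these ratios as showing unchanged tRNA abundance per cell.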